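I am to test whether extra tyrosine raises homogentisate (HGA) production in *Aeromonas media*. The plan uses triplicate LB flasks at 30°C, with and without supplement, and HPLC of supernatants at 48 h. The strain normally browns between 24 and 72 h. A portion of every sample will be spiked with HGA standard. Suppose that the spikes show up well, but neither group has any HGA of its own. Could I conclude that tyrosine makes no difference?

The obvious worry is a blind assay, but well-recovered spikes would dispose of that.

What bothers me is that I would be judging a process from one look, long after it starts. Differences that arise early can be erased by whatever happens next. I remember this from yeast, where silenced DNA strongly blocks an introduced polymerase at first, but leaks with long exposure, possibly through brief openings. A late comparison hides most of the protection.

My equivalent of that early gap is the pool of free HGA, which probably oxidizes and feeds the growing pigment. By 48 h, a large pool and a small one could both be empty. Two blanks would tell me nothing about tyrosine, and I might discard a supplement that works.

I need supernatant from the moment each flask first turns brown. In plain LB, HGA peaks about then and is very low 12 h either side, with darkening still far from finished. That is known mainly from one strain, and tyrosine might shift the onset, so I will bracket each group's first colour at intervals of 12 h or less. I will acidify and freeze cleared samples as I go, then compare the curves.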